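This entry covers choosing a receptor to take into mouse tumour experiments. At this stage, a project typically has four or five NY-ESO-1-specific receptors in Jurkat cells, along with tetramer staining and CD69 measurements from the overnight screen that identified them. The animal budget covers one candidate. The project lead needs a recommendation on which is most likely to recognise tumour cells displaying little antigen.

A quick ranking from the screen could declare the candidates equal and send a weak one forward. Overnight, CD69 approaches its upper limit, and receptors needing about ten times more antigen at early times can finish level with the best. Base the recommendation on a fresh reading at about 4 hours.

1. Compare surface CD3 and tetramer binding relative to CD3, so that unequal expression does not decide the winner.
2. For an unfamiliar system, test 2, 4, 6 and 20 hours. Use a time when the leading line exceeds background and is still increasing. This check is needed because evidence for any exact optimum is sparse.
3. Seed triplicates of 100,000 Jurkat cells with 50,000 HLA-matched, CD20-positive presenting cells over a range of peptide doses. One dose cannot reveal how much more antigen a candidate requires.
4. Set up vehicle, receptor-negative and plate-bound anti-CD3 controls. These reveal background, receptor-independent activation and each line's overall ability to signal.
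5. **End all stimulations at 4 hours, or at the early time established in step 2.** This step matters most, because it denies weaker candidates time to catch up. Apply it to anti-CD3 too, or a slow line may pass unnoticed.
6. Stain for viability, CD69, CD3 and CD20, and keep live CD20-negative events to exclude presenting cells. Record intensity and percentage positive, since fully positive populations can still differ in brightness.
7. At a common response level, divide each candidate's required dose by the best candidate's. This expresses its disadvantage in terms of antigen.
8. Favour the receptor needing the least peptide, provided anti-CD3 responses match. Resolve ties with earlier sampling or CD3ζ phosphorylation. Confirm the choice in primary T cells with a separate time course, as their kinetics may differ.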